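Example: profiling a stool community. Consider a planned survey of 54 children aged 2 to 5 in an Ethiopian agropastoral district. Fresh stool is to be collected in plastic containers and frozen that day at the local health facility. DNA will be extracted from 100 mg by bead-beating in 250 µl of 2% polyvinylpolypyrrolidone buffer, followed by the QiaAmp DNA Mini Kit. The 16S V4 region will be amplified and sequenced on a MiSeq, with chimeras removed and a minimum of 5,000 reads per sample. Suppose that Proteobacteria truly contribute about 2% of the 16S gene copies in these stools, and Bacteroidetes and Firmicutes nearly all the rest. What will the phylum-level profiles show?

Reagent contamination deserves a look because kit contaminants are often Proteobacteria. Stool holds roughly 10^10 to 10^11 bacteria per gram, so 100 mg supplies about 10^9 to 10^10 cells. Even at 10% recovery, that yields at least 10^8 gene copies, including about two million from Proteobacteria. Reagents and handling typically add roughly 10^2 to 10^4 copies per extraction, whereas adding one percentage point would take about a million. Saturating the column would cap the yield but still leave micrograms of stool DNA, so contamination remains negligible.

Growth before freezing is another possibility, since Enterobacteriaceae can multiply in warm stool. Rising from 2% to 10% would take between two and three doublings of the entire phylum. That is plausible after prolonged warm storage, but a few hours in dense, largely anoxic stool, with same-day freezing, should usually produce only a small shift.

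Unequal lysis could also favour Gram-negative cells, but bead-beating opens most Firmicutes. Even recovering only half their DNA, if they made up half the community, would raise Proteobacteria to just 2.7%.

The profiles should therefore show Bacteroidetes and Firmicutes dominating, with Proteobacteria a small minority near 2%. At 5,000 reads, that is about 100 reads, with counting error of roughly 10 reads, or 0.2 percentage points. Individual children will vary, and extraction and primer bias may modestly shift the balance between the two major phyla, but the survey should recover the true overall pattern.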